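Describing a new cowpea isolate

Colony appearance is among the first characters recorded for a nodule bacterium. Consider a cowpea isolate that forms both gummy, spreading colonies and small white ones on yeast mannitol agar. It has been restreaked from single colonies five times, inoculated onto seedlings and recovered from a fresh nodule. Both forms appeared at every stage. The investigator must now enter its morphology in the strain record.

Enter "two colony types, purity unresolved." Different bacteria can cling together through streaking and share a nodule, so persistence does not establish dimorphism. Suspend one colony in buffer with sodium deoxycholate and vortex at maximum speed for five minutes. The dose is not established, so run a dilute series beside a detergent-free control and choose one that both types survive. Plate dilutions, incubate for at least a week, and subculture several colonies of each type. Lines that breed true and differ genetically are separate strains. Genetically matched lines that regenerate both forms suggest dimorphism.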